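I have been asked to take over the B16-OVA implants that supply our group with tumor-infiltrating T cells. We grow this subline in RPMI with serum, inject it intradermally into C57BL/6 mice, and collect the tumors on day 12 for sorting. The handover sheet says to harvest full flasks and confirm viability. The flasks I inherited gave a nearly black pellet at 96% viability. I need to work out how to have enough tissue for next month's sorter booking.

I should start a new vial, keep it below 80% confluence throughout, and record pellet color alongside viability. In B16F10, crowding gives dark, dendritic cells that are alive but form tumors poorly, while gray-to-white cells do better. The likely reason is differentiation and slower growth, which dye exclusion cannot see. Harvesting full flasks could therefore leave me short of tissue.

That color rule rests on one laboratory's experience, and both my subline and my medium can affect pigment. I need my own reference before I reject batches on shade alone.

First, I will split the thaw at 50–60% and take it through three to five passages. I will count daily to learn its pace and expand into more flasks before any gets crowded.

Second, I will photograph each pellet, using similar cell numbers and lighting, and note any dendrites or darkening medium. The sparse culture will show me what this stock normally looks like.

Third, within our animal protocol, I will relate those photographs to measured tumor sizes. If pellets darker than my reference go with poorer growth, darkening will mean a fresh thaw whatever the viability. If sparse cells are dark too, I will have to lean on density records.

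Fourth, I will hold the injections constant. That means mice aged seven to nine weeks, no gray or black shaved skin, at least 95% viability, and 2 × 10^5 live cells given from ice within the hour. Each bleb must shift with the skin.

Finally, I will measure on day 4. The B16F10 benchmark is mostly 2–4 mm, with over 90% of mice above 2 mm, though this subline may differ. A shortfall will send me back to color, density, counts, viability, and depth. I will not count on tumors under 2 mm for the sort, and will provisionally budget for the rest to reach anywhere from 5 to 15 mm.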